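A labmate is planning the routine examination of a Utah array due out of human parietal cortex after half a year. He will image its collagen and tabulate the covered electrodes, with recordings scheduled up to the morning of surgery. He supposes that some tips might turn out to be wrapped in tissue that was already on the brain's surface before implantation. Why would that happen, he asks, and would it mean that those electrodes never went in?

The brain's own pia can indeed be found over the tips of a Utah array removed from a person. How it gets there is unsettled. Extraction may drag it over tips that had been sitting in cortex. Alternatively, the array may work its way back into the pia during the implant period. He should not assume that insertion failed, because pia-covered electrodes can have a history of large spikes, although that point is less secure than the identity of the tissue.

His plan needs to establish what the covering is before explaining it. A table of collagen-positive tips cannot do that, since scar and pia both contain fibrillar collagen. I recommend these additions.

1. Obtain the photograph of the cortical surface taken before insertion, and keep all adherent tissue on the array.
2. Acquire second-harmonic mosaics in profile and looking onto the tips. Use 920 nm excitation, collect at about 460 nm, and set tile overlap to 10%.
3. Outline the vessels and register the outlines, together with the electrode grid, to the photograph. Shared paths show that pia is present, without ruling out accompanying scar.
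4. Graph spike amplitude against date for the electrodes in that area, including the final morning.

That last session is especially valuable for his question. Large spikes at any stage speak against failed penetration, and large spikes just before surgery support the pia having moved during extraction. If they dwindle beforehand, the timing remains open, and writing the tissue off as an effect of surgery could hide an array that had backed out.

He should keep the final session on the calendar and add the vessel comparison. His table should list matched coverings as containing pia and all others as collagen-rich tissue of unknown origin, and he should favour displacement at removal only if large spikes last to the end.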